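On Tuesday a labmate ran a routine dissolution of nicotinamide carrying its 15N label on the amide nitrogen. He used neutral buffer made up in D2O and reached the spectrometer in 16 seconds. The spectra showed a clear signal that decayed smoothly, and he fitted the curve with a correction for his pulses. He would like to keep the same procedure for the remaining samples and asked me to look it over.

His procedure is sound. The severe loss during neutral transfer affects a label on nicotinamide's exposed ring nitrogen, which calls for ordinary water at pH 12–13 and is not saved by D2O. His label sits on the amide, which survives the trip in neutral D2O and benefits from deuteration. There is thus no reason to add base, and he can continue with the same buffer and fit. Because findings vary from one laboratory to another, he should confirm that the next sample gives a similar amplitude and T1.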